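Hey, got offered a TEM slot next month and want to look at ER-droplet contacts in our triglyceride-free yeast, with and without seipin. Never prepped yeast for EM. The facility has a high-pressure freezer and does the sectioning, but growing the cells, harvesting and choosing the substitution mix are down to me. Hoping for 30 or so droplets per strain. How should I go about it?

I'd grow both strains side by side at 37 °C, then freeze live, unfixed cells, substitute in osmium and uranyl acetate, and embed in Epon. At 30 °C, triglyceride-free cells have few, small droplets and seipin loss looks mild. Warmth raises their sterol ester content, giving you more droplets to section and a clearer size defect.

Inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1 and shake for 24 hours. Check beforehand that both strains reach stationary phase, stay viable and have enough droplets by BODIPY. Warming also changes membrane lipids and might alter the contacts, so freeze a 30 °C set for comparison. Older cells have tougher walls and infiltrate less well, so freeze a late-log backup too, at around OD600 1, though its droplets will be scarce.

Take the cultures to the freezer still shaking at their growth temperature. Vacuum-filter 10 to 20 ml onto a 0.45 µm membrane, stopping while the paste is still glossy, and scrape it into 100 or 200 µm deep carriers. Fill them without air gaps and freeze within a minute or so. Do four to six carriers per strain and condition, ideally from two cultures, and practise beforehand, because dried-out paste is an easy way to lose a session.

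For substitution, use 1% osmium tetroxide and 0.1% uranyl acetate in acetone, with 1 to 3% water to improve membrane contrast. Hold at -90 °C for 48 to 72 hours, warm at 5 °C per hour to -20 °C, hold for 12 hours, then bring to 0 °C and rinse in acetone. Infiltrate gradually over three or four days, since the wall slows resin entry. Have the facility supervise the osmium and uranyl handling. If you want immunolabelling or correlative fluorescence, choose 0.1% uranyl acetate alone and Lowicryl HM20 instead.

Ask for 70 nm sections for surveying, plus 200 to 300 nm sections for tomography if available, because a single thin section often misses a narrow ER neck. Expect sterol ester droplets to look pale. Many cell profiles will still have none, so budget for a few hundred per strain, and use montages from well-separated sections to avoid counting droplets twice.

Photograph every droplet you meet and score blind, with contact defined in advance, say ER within 30 nm. Thirty droplets should reveal a large difference, but keep spare blocks in case it's subtle.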